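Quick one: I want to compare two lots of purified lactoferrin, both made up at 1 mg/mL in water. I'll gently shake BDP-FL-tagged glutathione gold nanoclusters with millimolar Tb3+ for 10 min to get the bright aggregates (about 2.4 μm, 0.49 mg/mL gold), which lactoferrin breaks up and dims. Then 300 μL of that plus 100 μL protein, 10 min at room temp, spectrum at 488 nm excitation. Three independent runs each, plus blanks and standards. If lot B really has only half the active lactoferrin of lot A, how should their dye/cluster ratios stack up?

Following the protein through, it goes straight from water into the probe at a final 0.25 mg/mL, or about 3 μM. Each tube holds 100 μg, so wall adsorption of roughly a microgram or less won't disguise a twofold difference. There is no filtration or separation, and both the dye and any released clusters stay in the sample. Active lactoferrin dims the cluster band, which is your denominator, so more activity raises the ratio.

The aggregates could leave the light path, though. Particles of 2.4 μm might settle by roughly a millimetre or two in ten minutes, depending on their density. To reverse your comparison, that would have to affect the lots very differently. The dye travels with the clusters, so the ratio compensates for much of the loss, and gently resuspending the probe before dispensing and reading should deal with the rest.

The other question is what happens to B's inactive half. A few micromolar lactoferrin cannot mop up millimolar terbium through its two metal sites alone, so interactions between the protein surface and the aggregates probably contribute. Protein that has lost some other function could therefore still cause dimming. That would narrow the gap, but erasing it would require the inactive material to disperse aggregates just as well as intact protein. It mainly limits "active" to meaning active in this assay.

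You should expect lot B to give the lower dye/cluster ratio, with the order being blank, then B, then A. B should look like A diluted to 0.5 mg/mL, provided your standards show that this range is below the plateau. Don't expect half the raw ratio, because the blank is nonzero and the response may curve. Convert both through the standard curve, where B should give about half A's concentration.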